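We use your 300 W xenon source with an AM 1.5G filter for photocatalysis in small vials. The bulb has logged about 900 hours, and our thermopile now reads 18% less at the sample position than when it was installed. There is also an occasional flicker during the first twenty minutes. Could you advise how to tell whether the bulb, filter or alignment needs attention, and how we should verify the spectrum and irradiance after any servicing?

The bulb is the most likely cause. An 18% loss with warm-up flicker is typical of ageing at 900 hours, and many 300 W xenon bulbs are rated for about 1,000. Check your model's rating and plan to replace it now.

Before doing so, warm up for 30 minutes and make these checks.

- Map the beam with the thermopile. An off-centre or lopsided patch that improves with adjustment indicates alignment, while a uniform loss suggests the bulb or optics.
- Inspect the cooled filter for haze, cracks or coating damage, and compare its transmission with the original curve. Replace it if changed.
- Zero the thermopile and cross-check it against a second meter.

Xenon bulbs are pressurised even when cold. Disconnect the power, allow full cooling, and follow the manual, wearing a face shield and gloves. If a new bulb also flickers, have the power supply and cooling checked.

After servicing, realign and allow the specified burn-in. Measure the spectrum at the sample plane with an irradiance-calibrated spectroradiometer, comparing it with ASTM G173 AM 1.5G, especially where your catalyst absorbs. A thermopile cannot reveal the ultraviolet loss common in old bulbs. Then set 100 mW/cm² for one sun with a calibrated detector, check every vial position, and repeat a benchmark reaction to link old and new results.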